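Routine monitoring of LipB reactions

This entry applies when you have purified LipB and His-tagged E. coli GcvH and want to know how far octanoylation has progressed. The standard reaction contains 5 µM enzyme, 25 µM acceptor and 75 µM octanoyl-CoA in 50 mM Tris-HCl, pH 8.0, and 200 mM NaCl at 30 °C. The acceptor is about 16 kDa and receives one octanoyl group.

1. Collect closely spaced aliquots for half an hour and a final one at two hours, to capture both progress and endpoint.
2. Add SDS loading buffer to 1× at once to stop the enzyme. Store the tubes at −20 °C.
3. Use 12% SDS-PAGE and read the faster GcvH band as product. Judging by the 126 Da gain would wrongly exclude this gel, because small acidic proteins migrate anomalously. Expect poorer separation on 12% native gels.
4. Resolve an apo-plus-endpoint mixture first, adjusting load and run time, because merged bands cannot be measured.
5. Include apo and no-enzyme lanes, as size markers can misidentify the bands.
6. Calculate the modified fraction as lower / (upper + lower), without LipB. Working within a lane allows for uneven loading.
7. Calibrate with known mixtures, since the readout is otherwise qualitative. Confirm the product by intact mass, and use C18 HPLC for spot checks and kinetic constants.
8. Test standards on SDS and native gels whenever the acceptor or acyl chain changes, because the shift may not carry over.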